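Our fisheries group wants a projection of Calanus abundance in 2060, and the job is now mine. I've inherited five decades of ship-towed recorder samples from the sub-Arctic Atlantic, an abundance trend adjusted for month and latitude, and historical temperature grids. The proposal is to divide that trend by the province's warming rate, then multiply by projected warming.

I should verify that the sampled waters warmed at the provincial rate before dividing by it. The whole forecast rests on that denominator. For recorder tracks in this province, I should expect a flat or even negative temperature trend. Lanes creeping sideways into colder water could cancel all the warming, whatever the latitude and month adjustment.

I'll take one temperature product and run temperature = month effect + a × centered latitude + b × year + error twice. The first run uses the complete province, and the second uses just the towed cells and months, with the Calanus bins and weights. Then I'll set the year coefficients and their intervals side by side.

If they conflict, my "change per degree" would rest on warming these samples never experienced. Substituting a sampled slope near zero would only make the ratio unstable. I'd try cells visited throughout the record and, failing that, deliver a trend for the sampled locations without the projection. My expectation rests on few provinces, so our own fits must decide.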